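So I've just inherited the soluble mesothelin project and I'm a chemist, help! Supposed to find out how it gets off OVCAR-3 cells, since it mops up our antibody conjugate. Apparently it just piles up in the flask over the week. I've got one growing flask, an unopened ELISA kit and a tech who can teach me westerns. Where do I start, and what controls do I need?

Start by splitting that flask and freezing several vials, then measure release with and without a protease inhibitor. Mesothelin hangs from a lipid (GPI) anchor. Protease cleavage near the membrane is the best bet, with anchor cleavage and release on vesicles as alternatives.

- Check the ELISA first, using a few strips on serial dilutions of spent medium, with unused complete medium as the blank.

- Seed 12-well plates. At about 70% confluence, wash and add fresh medium with 10 µM marimastat, a broad metalloproteinase inhibitor, or matched 0.1% DMSO, in triplicate. Collect at 0, 24 and 48 hours, spin out debris and freeze aliquots.

- Count cells and check viability, since fewer cells can mimic inhibition.

- Blot the cell lysates with your tech, including a loading control. Expect mature mesothelin near 40 kDa. Less in the medium with steady or increased cellular levels supports blocked shedding.

Whatever marimastat does, knock down the proteases ADAM17 and ADAM10, bearing in mind that several can contribute. Similar drugs can miss slow, multi-day shedding that depends on ADAM17, though this may not apply to mesothelin. Use two siRNAs each (stable shRNAs for week-long collections) and a non-targeting control, and confirm depletion by western. If much release remains, spin medium at 100,000 g for 90 minutes. Pelleted signal suggests vesicles, while soluble signal despite good knockdown points to other proteases or anchor cleavage.

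Before opening the kit, check that it detects mature mesothelin rather than MPF, a fragment of the same precursor that is secreted regardless of shedding.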